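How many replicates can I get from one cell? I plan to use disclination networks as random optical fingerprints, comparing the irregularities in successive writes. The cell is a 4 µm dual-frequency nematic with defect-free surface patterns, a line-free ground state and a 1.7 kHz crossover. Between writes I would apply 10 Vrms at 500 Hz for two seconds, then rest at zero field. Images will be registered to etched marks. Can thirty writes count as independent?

Best answer: Stage drift is the usual suspect in image comparisons, but registration to your etched marks deals with it.

Your count depends on each trial forgetting the last, and the forgetting is entrusted to a brief aligning force. A metastable pattern can ride out such treatment, probably because an energy barrier preserves parts of it while its surroundings turn. At 500 Hz you turn the bulk director vertical, yet pieces of the previous network can reappear during the rest. The next write may inherit them. Successive fingerprints would then look too similar, so you could underestimate the randomness while overstating your number of independent samples.

Don't count those as thirty replicates, because low-frequency drive alone does not reliably clear a grid. Begin every reset above crossover, at 5 kHz and 8 Vrms, and lower the frequency to 1 kHz without changing amplitude. On the way, strong director fluctuations tear up the lines. Keep driving at 1 kHz until the cell is mostly vertical and line-free, then switch off. The best sweep speed isn't established, so budget tens of seconds per sweep, plus holding and relaxation. Take a zero-field image without polarizers before each write, and repeat the reset more slowly if any periodic patch survives. Count only writes that follow a clean image, and check that consecutive fingerprints are no more alike than widely separated ones.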